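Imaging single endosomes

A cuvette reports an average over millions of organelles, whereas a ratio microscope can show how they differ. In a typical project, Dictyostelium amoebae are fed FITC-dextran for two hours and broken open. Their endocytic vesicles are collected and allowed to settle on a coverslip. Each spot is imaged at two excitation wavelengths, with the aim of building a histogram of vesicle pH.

The customary isolation medium imitates cytosol with plenty of KCl, but above roughly 25 mM monovalent ions these vesicles can clump and lose acidity. One spot may then be several vesicles, all reading too alkaline. Protons probably exchange for outside cations while the cold pump lacks ATP.

Support the vesicles with sugar instead. Prepare 210 mM sucrose, 20 mM HEPES free acid, 6 mM K₂SO₄, 6 mM NaCl, 1 mM MgCl₂ and 1 mM fresh dithiothreitol. Adjust to pH 7.3 with Tris, since KOH adds potassium. Use this from lysis onward, because ATP may not restore lost acidity.

Pass chilled cells twice through a 5 µm polycarbonate filter. At 4 °C, clear at 1,000×g for five minutes, then at 2,000×g and 4,000×g for ten minutes each. Pellet at 20,000×g for ten minutes, resuspend in the same buffer with 1 mM ATP and 10 mg/ml bovine serum albumin, and image promptly.

Results differ between laboratories, so check clumping and calibrated pH at several salt concentrations, holding osmolarity constant.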